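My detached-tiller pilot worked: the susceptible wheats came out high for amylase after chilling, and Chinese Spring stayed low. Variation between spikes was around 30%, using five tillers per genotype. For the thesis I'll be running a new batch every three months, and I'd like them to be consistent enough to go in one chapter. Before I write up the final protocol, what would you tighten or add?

Your pilot is a sound basis, and 30% variation between spikes is respectable for LMA. I'd put most of the effort into grain stage and growing temperature, since both will drift with the seasons.

1. Tag each spike at anthesis and chill at a fixed thermal age. Convert the pilot's timing, typically 25 to 30 days after anthesis, to degree days. Record grain moisture on spare spikes as a cross-check.

2. Keep pots, feeding, daylength and temperature consistent for the parent plants, ideally with days below about 25°C. Log temperature at head height, because warm growth before chilling can amplify the response and reorder lines.

3. Write down the pilot's handling exactly, including stem length, leaves retained, water changes, lighting, chilling settings and ripening conditions. Recut stems under water and randomise cabinet positions.

4. Use about eight tillers per genotype, preferably from separate plants. That reduces the standard error from about 13% to 11% and allows for losses. Five will do for separating high from low.

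5. Include Chinese Spring, the same two susceptibles and ideally an intermediate line in every batch, each from one seed lot. Add unchilled tillers to distinguish induced from constitutive expression. Also include Hartog and Janz, which normally stay low after chilling, because Chinese Spring can turn positive when chilled in summer. That may not happen in every glasshouse, so compare its chilled and unchilled tillers in your first warm batch.

6. Harvest fully ripe, dry consistently and mill a fixed number of grains, say 20 from the central spikelets. Exclude green or sprouted grains and save the remainder.

7. Prepare enough high and low reference meal for the whole thesis, and freeze it in airtight aliquots. Run both in duplicate on every plate to separate assay drift from induction differences, and dilute samples that exceed the linear range.

8. Set acceptance rules now, using the pilot's separation between checks as a guide. Base each batch's cutoff on chilled Hartog and Janz. Repeat any batch in which they rise well above their unchilled values or the susceptibles stay low.

9. Test each genotype in at least two batches, keeping key comparisons together. Analyse log values with batch and genotype-by-batch terms, treating plants as the replicates.

Sow extra checks a week either side of the main sowing, so that early and late entries always have checks beside them in the cabinet.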